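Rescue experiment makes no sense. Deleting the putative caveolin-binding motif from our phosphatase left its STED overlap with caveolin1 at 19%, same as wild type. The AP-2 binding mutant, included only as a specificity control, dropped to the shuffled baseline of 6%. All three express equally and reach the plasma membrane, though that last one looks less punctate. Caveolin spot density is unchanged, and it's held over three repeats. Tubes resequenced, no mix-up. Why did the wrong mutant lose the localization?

Most likely your phosphatase is recruited to clathrin-coated pits through AP-2, and the caveolin overlap comes from pits lying beside caveolae. STED can blur a pit's rim into the adjoining caveola, and shuffling destroys that adjacency, so a pit protein can beat your baseline. Losing AP-2 binding would then disperse it across the membrane, explaining both the less punctate pattern and the fall to baseline. The other deletion's lack of effect is unsurprising, since putative caveolin-binding motifs are often buried and predict binding poorly.

To test this, image wild type with caveolin1 and clathrin or AP-2 in the same sample, since 19% alone could also fit a real partner on a subset of caveolae. Score caveolin spots individually, then rescore after excluding those within about 150 nm of a pit edge, recalculating the shuffled baseline for the remaining area. That cutoff is a rough guide, so vary it. I'd expect the excess to disappear. Confirm by depleting the AP-2 mu2 subunit for about 72 hours, which should make wild type resemble the mutant. Reduced transferrin uptake will show that the knockdown worked.

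A scoring effect could contribute, because diffuse protein yields fewer detectable spots. Check your existing images by measuring mean phosphatase intensity at caveolin spots relative to nearby membrane. If the mutant is as enriched as wild type, thresholding caused the drop.

If wild type stays on caveolae far from pits, and AP-2 depletion leaves it there, your mutation may disrupt folding or a second binding site. Check phosphatase activity and try an independent point mutation. Correlative STED and platinum replica EM is the fallback if the two structures are too crowded to separate.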